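A vial of doubly hydroxylated arginine can lose that compound while it awaits analysis, with no enzyme present. Singly hydroxylated forms accumulate instead. Someone working out how an enzyme builds the compound could therefore list as an intermediate what is possibly a breakdown product.

A vial of sediment slurry can gain labelled carbon dioxide after poison has supposedly ended the experiment. Surviving microbes keep consuming the labelled food, and the calculated respiration rate comes out wrong. In each vial, reactions outlast the moment that the contents were meant to represent.

Exercise

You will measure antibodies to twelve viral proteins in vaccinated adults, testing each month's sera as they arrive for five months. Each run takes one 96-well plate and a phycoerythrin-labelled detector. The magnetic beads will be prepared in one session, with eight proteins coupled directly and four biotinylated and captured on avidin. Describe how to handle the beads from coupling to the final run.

Solution

A single preparation has to represent its first-day state for months. Whatever is unstable in it will keep converting, so the discrepancy grows with time. The attached proteins correspond to the vials' contents, and refrigeration would be the incomplete stop. After weeks at 4°C, less stable antigens, particularly biotinylated ones, read higher or lower, probably because they have altered. This could mimic boosting or waning. Here the reagent is what ages, so testing sera promptly won't help.

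Coupled beads of both kinds tolerate one freeze-thaw without glycerol. After blocking, suspend each region in PBS at pH 7.4 with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Dispense 60,000 beads per tube, include spares, and freeze immediately at −80°C, away from light. At 24 hours, test a thawed set against a refrigerated set, looking for a coefficient of variation below 10%. Stability over months is less firmly established, so chart control serum for every antigen. On each run day, thaw one tube per region, resuspend and pool.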